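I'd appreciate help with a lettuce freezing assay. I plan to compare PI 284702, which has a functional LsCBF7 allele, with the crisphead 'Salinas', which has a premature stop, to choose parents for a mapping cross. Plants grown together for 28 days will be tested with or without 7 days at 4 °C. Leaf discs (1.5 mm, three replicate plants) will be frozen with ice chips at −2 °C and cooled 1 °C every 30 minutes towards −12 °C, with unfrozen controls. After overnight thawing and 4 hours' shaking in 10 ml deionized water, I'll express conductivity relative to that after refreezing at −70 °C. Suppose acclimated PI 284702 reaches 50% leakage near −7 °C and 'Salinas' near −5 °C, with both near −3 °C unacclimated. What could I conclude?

Leaf texture and growth rate are worth considering, since they could change how readily discs release electrolytes. To explain your result, though, they would have to shift the midpoint by 2 °C only after acclimation. Expressing leakage relative to each sample's total largely removes differences in tissue amount and ion content, and the matching unacclimated midpoints argue against a built-in bias. Leaf changes that arise in the cold and improve survival are part of the trait you want.

Your small discs also have a lot of cut edge and will give a weak signal in 10 ml. That would matter if background approached the freezing signal, but your unfrozen controls will show this, and clear curves would indicate adequate range. Subtract a water blank and pool discs if necessary.

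You could conclude that PI 284702 acclimates more strongly in this assay, gaining about 4 °C against 2 °C for 'Salinas', from similar basal tolerance. That makes them sensible parents for your cross, with progeny phenotyped after acclimation. The pattern fits a contribution from LsCBF7, but the accessions differ at many loci, so whether tolerance segregates with that allele is for the mapping to establish.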